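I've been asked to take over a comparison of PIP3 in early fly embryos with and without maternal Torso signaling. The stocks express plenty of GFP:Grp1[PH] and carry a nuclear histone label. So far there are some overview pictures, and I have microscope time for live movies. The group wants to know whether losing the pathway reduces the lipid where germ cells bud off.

Can I assume that the pattern disappears with the pathway? No, a heavily expressed Grp1 probe can stay concentrated at both ends and even extend farther. It might bind different phosphoinositides once PIP3 is depleted, though that is conjecture. Either way, the overviews cannot settle this.

I need recruitment in each bud. I'll glue embryos posterior down and acquire 20 µm stacks at 60×, with 1 µm spacing and 30-second intervals. After segmentation, my cytoplasm is the eroded bud without its nucleus. My membrane lies between the dilated and eroded outlines, restricted to pixels over 105% of perinuclear cytoplasm. I'll divide the raw membrane mean by the cytoplasmic mean, then average by embryo.

I also need a shared clock, since sampling a couple of minutes early could miss the reduction altogether. I'll display the five minutes ending at cycle 10 metaphase and commit now to a Mann–Whitney comparison at metaphase.

The approach is only lightly tested. I'll process a general membrane marker identically, because a parallel drop there would point toward geometry.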